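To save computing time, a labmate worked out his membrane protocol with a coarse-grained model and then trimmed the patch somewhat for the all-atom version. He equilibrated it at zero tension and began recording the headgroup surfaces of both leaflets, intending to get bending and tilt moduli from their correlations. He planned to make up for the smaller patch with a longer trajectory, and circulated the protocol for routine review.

Count the wavevectors that the all-atom model leaves usable before continuing this run. For N total lipids of area a, take L = √(Na/2) and enumerate q = (2π/L)√(i² + j²) over integers. At least four distinct nonzero magnitudes must fall below 0.9qd, where qd marks the loss of coupling between leaflets.

His trade of size for time cannot meet that requirement, because duration has no effect on the count. Even the untrimmed patch may fail. In DPPC, qd drops from roughly 1.1 nm⁻¹ with MARTINI to 0.82 nm⁻¹ with CHARMM36, which calls for almost twice the lipids. Approaching 5% precision there takes around 1,800 lipids as well as longer runs.

After resizing, he should obtain the phosphorus surfaces' cross-spectrum, C(q) = Re⟨h₊(q)h₋(q)*⟩, and fit L²q⁴C(q)/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴]. Both moduli, κ and κθ, must be adjusted together with qd. The sizing has little support beyond DPPC, so his own fitted qd should decide the final window and whether the patch must grow further.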